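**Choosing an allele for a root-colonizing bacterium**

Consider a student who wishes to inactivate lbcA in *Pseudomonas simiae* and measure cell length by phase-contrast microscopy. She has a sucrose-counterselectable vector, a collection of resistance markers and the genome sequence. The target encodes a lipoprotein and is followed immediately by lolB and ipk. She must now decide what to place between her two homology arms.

Two essential genes lie directly downstream, and preserving the reading frame does not guarantee their transcription. A conventional deletion may therefore be unrecoverable.

She should substitute aacC1 in the operon's orientation, with its promoter and without a terminator, sparing lolB's ribosome-binding site and start codon. Gentamicin stays present during counterselection, and the cassette remains permanently because it may drive the downstream genes.

That mechanism is unconfirmed, and the design rests on one *P. aeruginosa* precedent. She should verify the genotype, quantify downstream transcripts and require that lbcA alone reverse any length change.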